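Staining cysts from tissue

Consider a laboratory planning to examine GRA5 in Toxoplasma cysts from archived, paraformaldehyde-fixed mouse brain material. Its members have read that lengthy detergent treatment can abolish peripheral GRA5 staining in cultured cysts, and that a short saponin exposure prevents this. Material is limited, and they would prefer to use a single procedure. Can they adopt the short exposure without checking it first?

They can add it straight away as an inexpensive safeguard, but should check it before relying on it alone. In paraformaldehyde-fixed cultured cysts, sustained saponin erases peripheral GRA5 increasingly with age, in all likelihood through extraction, and a short exposure preserves it. Brain cysts may well share this sensitivity, although they could also differ in how readily antibodies enter.

The check requires two matched preparations. Quench both with 0.1 M glycine. Treat one with 0.01% saponin for 10 minutes, then complete all staining and washing without detergent. Hold the other in 0.01% saponin with 3% fetal bovine serum for 30 minutes at room temperature and throughout staining. Use equal serum, Dolichos lectin and imaging settings, and score the rims blind.

A rim present only after short exposure indicates that the longer treatment causes artifactual loss. The longer treatment remains useful because the short one fails to reveal very young walls in culture and may not reach matrix protein. The laboratory should therefore divide its first sample between both treatments before committing the rest.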